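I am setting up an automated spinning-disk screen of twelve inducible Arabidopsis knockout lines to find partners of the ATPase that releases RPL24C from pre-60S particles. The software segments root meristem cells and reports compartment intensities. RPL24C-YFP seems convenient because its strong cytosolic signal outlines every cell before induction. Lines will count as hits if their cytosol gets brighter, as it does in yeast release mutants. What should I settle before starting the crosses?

Change the reporter before you cross anything, because your rule would discard real hits. In Arabidopsis, blocking release lowers cytosolic RPL24C-YFP even as RPL24C builds up on 60S particles. The camera records free and bound molecules together, and the reason their sum declines is unknown.

Build the screen around N-terminally tagged YFP-NOG1-1. It normally sits in the nucleolus, so stranded protein stands out against a dim cytosol. Its dependence on prior RPL24C removal is inferred from yeast, and plant imaging support is limited, so include the ATPase knockout as a positive control. Use a wall stain for segmentation.

Inspect each line uninduced, then image at about three days with one exposure and laser setting. Call hits when mean cytosolic intensity minus background exceeds the spread of control roots. Avoid ranking solely by the cytosol-to-nucleus ratio, which also rewards nuclear fading.

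Hits may include other maturation defects. For each, run cytosolic extracts of six-day induced callus on sucrose gradients and analyze the 60S fractions by mass spectrometry. After normalizing to total signal, require enrichment of RPL24C, NOG1-1 and BUD20 over controls.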